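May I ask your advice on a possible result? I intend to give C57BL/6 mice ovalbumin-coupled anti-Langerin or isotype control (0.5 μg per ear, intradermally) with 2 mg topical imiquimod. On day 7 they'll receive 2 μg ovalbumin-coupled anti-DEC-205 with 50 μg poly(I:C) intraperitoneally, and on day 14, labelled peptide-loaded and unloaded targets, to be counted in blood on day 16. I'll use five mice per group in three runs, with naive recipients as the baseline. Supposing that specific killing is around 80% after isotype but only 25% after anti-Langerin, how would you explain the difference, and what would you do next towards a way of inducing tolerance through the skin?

Your groups share the imiquimod, antigen dose and challenge, but targeted ovalbumin is presented far more efficiently, so only one group may have a primary response under way on day 7. Could its effectors kill the dendritic cells presenting your challenge? Possibly, but effectors strong enough to do that should also kill targets over your 48-hour assay. Ordinary priming followed by boosting should give high killing, so this is an unlikely explanation for 25%.

Antibodies against the first conjugate might also clear the second, and that needn't cancel if targeting improves antibody responses. However, they would have to neutralise most of a potent challenge within a week of a tiny dose, which seems less likely than a T-cell effect.

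I would read the difference as induced cross-tolerance: Langerin-targeted presentation with imiquimod leaves ovalbumin-specific CD8 cells deleted or unresponsive. Its durability and the responsible cell remain open, since dermal dendritic cells also express Langerin. Next, delay the challenge to four to eight weeks, include ovalbumin in a different carrier and an unrelated antigen, and follow tetramer-positive cells to distinguish deletion from anergy. Then use chimeras with Langerin confined to Langerhans cells, and test protection in ovalbumin-driven skin inflammation.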